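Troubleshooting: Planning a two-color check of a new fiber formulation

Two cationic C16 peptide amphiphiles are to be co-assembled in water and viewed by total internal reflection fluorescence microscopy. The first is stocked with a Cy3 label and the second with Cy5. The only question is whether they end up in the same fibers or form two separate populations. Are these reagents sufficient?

Yes, they are. Exchanging the dyes between such monomers changes the mean and distribution of the cross-correlation, which matters when those values are used to rank mixing. Your question is about which fibers contain which monomer, and that coarse reading requires no ranking.

Prepare the sample with the labels you have, image both channels, and overlay well-separated fibers. Fibers containing both colors indicate sharing, while distinct Cy3-only and Cy5-only populations indicate sorting. Go ahead with the single assignment and report the result as shared or separate fibers.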